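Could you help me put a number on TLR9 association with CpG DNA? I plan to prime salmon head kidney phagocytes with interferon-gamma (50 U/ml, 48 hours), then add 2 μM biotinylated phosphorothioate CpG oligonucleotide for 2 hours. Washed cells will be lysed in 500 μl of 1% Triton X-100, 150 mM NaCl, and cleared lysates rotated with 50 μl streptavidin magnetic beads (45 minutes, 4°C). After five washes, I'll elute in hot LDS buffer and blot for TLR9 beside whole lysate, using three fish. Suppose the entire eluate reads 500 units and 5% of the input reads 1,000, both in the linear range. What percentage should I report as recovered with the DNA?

The eluate and input must first be put on the same scale. If 5% of the input reads 1,000 units, the whole input represents 20,000 units. The entire eluate was loaded, so its 500 units need no correction, and recovery is 500/20,000, or 2.5%.

One concern is that TLR9 could stick to the beads or biotin rather than the DNA. To erase the result, about one receptor molecule in forty would have to do so and survive five washes. TLR9 has no established affinity for biotin or streptavidin, whereas it does bind phosphorothioate DNA, and detergent, salt and clearing all limit carryover. Background is therefore likely to be a minor share. Primed cells given no oligonucleotide, processed with biotin-loaded beads, would measure it.

Bead saturation could instead lower recovery. The beads probably hold very roughly a hundred picomoles or more of oligonucleotide, compared with 2,000 picomoles per millilitre of medium. However, washing the cells removes the free material, and the small cell-associated fraction is unlikely to exceed that capacity.

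The figure to report is 2.5% of input TLR9 recovered with the biotinylated CpG DNA, calculated separately for each fish and using the same TLR9 band or bands in both lanes. This describes recovery after lysis and washing, which need not equal the fraction bound in living cells.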